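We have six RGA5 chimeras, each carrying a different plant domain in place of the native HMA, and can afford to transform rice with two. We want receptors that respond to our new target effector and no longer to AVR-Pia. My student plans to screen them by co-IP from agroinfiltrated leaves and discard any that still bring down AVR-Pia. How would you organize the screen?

That rule could discard your best receptors. RGA5 can associate with AVR-Pia outside its HMA, and all six candidates retain those regions. The band may persist even where recognition is gone.

Rank them by activation instead. Express each with RGA4 and either AVR-Pia, the new target or no effector, and include spots lacking RGA4. Because RGA4 can kill leaf cells on its own, confirm that each chimera keeps it quiet. Shortlist those giving cell death only with the new target.

Clone an HMA-free RGA5 now, so that it sits beside the wild type and chimeras in your very first co-IP. Test both effectors at similar input levels, along with a stable, verified nonbinder. Then purify the shortlisted domains and check binding to both effectors by analytical gel filtration.

Keep a candidate despite its AVR-Pia band if the HMA-free receptor also gives that band and AVR-Pia neither binds the new domain nor activates the chimera. Evidence for this residual association is only qualitative, so do not set a band-intensity cutoff.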